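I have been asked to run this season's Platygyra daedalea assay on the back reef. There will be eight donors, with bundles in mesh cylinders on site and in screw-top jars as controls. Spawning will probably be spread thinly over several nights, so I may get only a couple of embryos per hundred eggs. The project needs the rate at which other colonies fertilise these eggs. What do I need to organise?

My first instinct is to subtract the jars from the cylinders. But this species can self in mesh while sealed controls show no fertilisation, so at two percent I could be crediting neighbours with embryos when they fathered none. The reason for the blank controls has not been pinned down. Either way, the main thing I need is larval genotypes.

Before spawning, I need tissue from all eight donors and every gravid colony nearby. Eggs must stay separate by mother. I will give each mother her own jar too, which may help.

I will score cylinders and jars at three hours and again at six, since selfing in concentrated self sperm can be almost undetectable early on. A jar that is still blank at six hours will not excuse me from sequencing.

Embryos go into clean dishes at roughly four cells, late arrivals included, for at least 36 hours of rearing. Then I will genotype them with the adults, aiming for about 650 SNPs after filtering.

I will run both CERVUS, at 95% confidence, and COLONY. Selfing must be allowed, and the mother must be on the list of fathers. Selfed larvae will have only her alleles and reduced heterozygosity. Sperm-triggered parthenogenesis could look alike, but I would exclude that from outcrossing anyway.

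My answer is total fertilisation times the outcrossed fraction. If two percent were fertilised and a quarter of the larvae were outcrossed, it would be 0.5 percent. I must list how many larvae and mothers contributed, as I only see sequenced survivors.

Could a tub test spare me this? I would put each donor's spare bundles in mesh in their own sperm-free tub, make a deliberate cross for viability, and score about 500 eggs per donor at six hours. Isolated embryos or a failed cross would mean genotyping. Even a clean result would only reassure me about field rates well above a few percent.

I will book the sequencing. If it falls through, I will report the total as an upper bound that may be all selfing.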